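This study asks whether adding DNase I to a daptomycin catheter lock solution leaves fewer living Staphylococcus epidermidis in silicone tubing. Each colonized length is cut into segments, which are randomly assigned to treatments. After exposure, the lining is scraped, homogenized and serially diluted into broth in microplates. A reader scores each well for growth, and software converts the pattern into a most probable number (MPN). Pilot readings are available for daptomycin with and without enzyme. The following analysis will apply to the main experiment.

The natural first analysis is a paired comparison of log10 MPN between the two lock solutions. We will not rely on it alone, because a well turns cloudy whether it receives one living cell or a cluster. MPN estimates N/k, where N is viable cells and k is their mean number per growth-forming particle. If DNase splits clusters that survive homogenization, a fourfold fall in k would cancel an additional 75% kill. Pairing does not remove this bias.

1. Each length will supply vehicle (V), enzyme-only (E), daptomycin-only (A) and combination (C) segments. Drained lock fluids and rinses will also be assayed.

2. We will calculate E − V from mean log10 MPN. A positive value will suggest dispersal, although growth could contribute. Zero will not exclude it, because released cells may be rinsed away.

3. We will calculate (C − A) − (E − V) within each length and report its mean and confidence interval. A negative value will support enhanced killing only if dispersal inflates MPN similarly with and without daptomycin.

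4. Companion segments will be imaged at the top, middle and base of the biofilm for cluster area and single-cell numbers. TOTO-1 staining, with SYTO 60 for cells, will show whether extracellular DNA was degraded.

5. The decisive check will be microscopy of the homogenates entering the dilution series. If clumping differs, we will wash out daptomycin, split samples from every arm and briefly digest one half with DNase. Conditions must bring MPN to a plateau, leave a dispersed control culture unharmed and produce matching particle sizes.

The adjustment and recovery step rest on reasoning, so we will validate them in this tubing first. Equal MPN at matched dispersion will be reported as no detectable extra killing. If MPN is equal but dispersion cannot be matched, we will state that disaggregation could have masked killing, without claiming that it did.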